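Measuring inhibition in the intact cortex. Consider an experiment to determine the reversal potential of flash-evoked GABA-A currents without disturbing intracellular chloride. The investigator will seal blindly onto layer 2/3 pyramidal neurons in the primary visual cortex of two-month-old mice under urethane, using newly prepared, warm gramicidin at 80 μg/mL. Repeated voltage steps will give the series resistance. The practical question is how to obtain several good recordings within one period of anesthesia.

Perforation in this preparation is rapid when it succeeds. Series resistance falls about twentyfold, to roughly 50 MΩ, within 10 minutes. The warm, fresh, concentrated solution may be responsible, but that explanation is untested.

Immediately before use, bring the internal solution (141 mM KCl, 9 mM NaCl, 10 mM HEPES) to 37 °C. Dilute gramicidin A into it from a 4 mg/mL DMSO stock to give 80 μg/mL. Vortex for 40 seconds, sonicate for 20 seconds, and back-fill. Intact cells reverse near −80 mV, and rupture shows as an abrupt, sustained displacement toward 0 mV.

The most important choice is when to stop waiting. Allowing 30–60 minutes, as in slices, probably adds only idle time, since experience suggests that seals exceeding 100 MΩ at 10 minutes stay unusable. The evidence comes from a single setup, and early loss or abandonment could hide late successes. As a working rule, time every seal, record from those that pass below 100 MΩ within 10 minutes once they are stable, and replace the others.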